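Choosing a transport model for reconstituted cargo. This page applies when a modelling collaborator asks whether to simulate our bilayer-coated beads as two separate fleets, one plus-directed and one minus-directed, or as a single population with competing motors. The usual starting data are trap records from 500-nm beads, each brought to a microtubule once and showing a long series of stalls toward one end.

1. Postpone choosing the model. One-way records identify only the motors engaged in that orientation, so both models fit them.
2. Record a fresh bead, then lift it clear of microtubule and coverslip, which frees it to rotate.
3. Interrupt the trap briefly, keeping the bead visible, so tumbling presents another surface.
4. Retrap it and retest on the same microtubule, so polarity stays fixed.
5. Repeat across beads, tallying placements, because stalls within one are not independent.
6. Include cargo with both motors if beads reverse, since separate fleets predict no reversals.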